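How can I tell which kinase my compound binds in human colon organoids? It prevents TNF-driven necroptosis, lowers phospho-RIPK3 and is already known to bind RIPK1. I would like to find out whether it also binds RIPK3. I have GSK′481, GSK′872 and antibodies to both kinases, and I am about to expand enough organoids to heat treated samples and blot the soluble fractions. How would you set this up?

The usual design is a cellular thermal shift assay (CETSA) with one reference inhibitor per kinase, but it leaves you without a working RIPK3 control. GSK′872 binds and inhibits purified RIPK3, yet you should expect its cellular melting curve to overlap with vehicle, even at 20 µM. A dual inhibitor could therefore look RIPK1-selective. Your phospho-RIPK3 result cannot decide it either, since blocking RIPK1 upstream removes that signal.

Get recombinant human RIPK3 kinase domain before expanding anything.

1. Combine about 6–12 µg protein with SYPRO Orange in 25 µl. Include vehicle, 30 µM GSK′872 and threefold dilutions of your compound starting at 30 µM. Heat from 25 to 80 °C at 1 °C per minute.

2. Discard the data after each fluorescence peak and fit a Boltzmann sigmoid to get the melting temperature, Tm. Subtract the vehicle Tm and fit ΔTm = ΔTmax × C/(K + C), with C as compound concentration. K is an apparent affinity and may exceed the enzymatic IC50 more than tenfold.

3. Confirm by ADP detection, starting with 10 nM RIPK3 and 10 µM ATP for four hours. Use 1 µM GSK′872 to define complete inhibition.

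If your compound shifts and inhibits the protein, it binds RIPK3 too. If it does neither while GSK′872 does both, it probably does not target that kinase domain.

Save the organoids for RIPK1 engagement, with GSK′481 as the control. Start with 20 µM compound for one hour, followed by three minutes across 44–52 °C. If you also probe RIPK3, start at 45–53 °C and recenter on vehicle. Pursue a reproducible shift, but conclude nothing from its absence.

The missing GSK′872 shift is unexplained, and the evidence comes from limited blots in cultured cells. You can check it against vehicle in organoids, but do not let your answer depend on it moving.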